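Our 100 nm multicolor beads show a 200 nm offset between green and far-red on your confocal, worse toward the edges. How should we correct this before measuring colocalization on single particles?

Use the beads to fit a position-dependent transform, then apply it to your particle coordinates. An offset that grows toward the edges is typical of lateral chromatic aberration, so subtracting a single shift won't remove it.

First reduce the error at the microscope. Use a plan apochromat with the correct immersion medium and #1.5 coverslips, remove any DIC prism, and zoom into the center of the field. If the offset is still near 200 nm there, ask the facility staff to check the alignment and compare another objective. Scan sequentially by line with the same main dichroic, using 50 to 70 nm pixels and z-steps of 150 to 200 nm.

Mount sparse beads in your sample medium and, once the system has warmed up for an hour, image them with exactly your experimental zoom, rotation and scan speed. Collect a few hundred unsaturated beads over several fields, covering the whole area you'll analyze. Take stacks, because the axial offset is often larger than the lateral one.

Fit each bead's center in both channels with a Gaussian, discard clumps, and fit an affine transform from far-red to green, including z. Test it on beads left out of the fit. Lateral residuals of 10 to 30 nm are a reasonable target. If they still show a pattern toward the edges, use a second-order polynomial. For corrected images, Chromagnon or Fast4DReg in Fiji are convenient options, but measure intensities on the originals because resampling alters them.

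Score colocalization by the distance between corrected centers. Ideally, set the cutoff to include about 95% of pairs in a dual-labeled particle control, since real particles are dimmer and localize less precisely than beads. Estimate chance matches by shifting one channel a micron or two within the same region.

Repeat the calibration each session. If your particles lie several microns into cells, check it at that depth using one target stained in both colors.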